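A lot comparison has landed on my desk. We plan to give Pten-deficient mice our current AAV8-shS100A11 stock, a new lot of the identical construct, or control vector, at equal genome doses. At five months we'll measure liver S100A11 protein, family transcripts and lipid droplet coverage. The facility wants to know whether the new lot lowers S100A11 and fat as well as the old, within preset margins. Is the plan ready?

This has the outline of a familiar trap: lengthy suppression of one protein, with its kin monitored only by mRNA, which can conceal a second protein's decline. These livers may well lose some S100A10. Reports conflict on whether that would help or hinder fat clearance, so a claim about S100A11's own function would need blots and possibly an S100A10-only group.

The error arises, though, only when someone assigns the treatment's effect to a particular protein. I'm being asked whether two lots of one construct perform alike. Any secondary loss is part of that performance, and is already included in the fat measurement. Knowing its share couldn't turn a pass into a failure.

I'll run the plan unchanged and report whether the new lot meets the margins.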